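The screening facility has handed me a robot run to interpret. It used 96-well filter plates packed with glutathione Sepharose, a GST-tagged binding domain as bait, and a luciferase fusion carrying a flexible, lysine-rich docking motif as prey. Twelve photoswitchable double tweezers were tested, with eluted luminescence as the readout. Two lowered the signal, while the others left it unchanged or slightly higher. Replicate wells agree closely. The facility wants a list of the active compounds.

The robot and luciferase change the readout, but every well still contains Sepharose. These tweezers can adsorb to it, losing free inhibitor or anchoring prey, and would do so reproducibly. My ten negatives could therefore include good inhibitors. I will incubate bait-free resin with prey and each compound. Lasting yellow colour or extra retained prey invalidates that compound's plate result.

For the list itself, I need anisotropy in resin-free wells. I will order a Cy5-labelled motif peptide and preincubate it at 50 nM with solvent or 20 µM tweezer, under one illumination condition. The binding domain goes in last, because a tight complex may resist displacement. Its concentration will rise across each row while everything else stays fixed.

I will fit r = r0 + (rmax − r0)[S − √(S² − 4Fx)]/(2F), where S = F + x + KD, F is total peptide, x is total domain, and r0 and rmax are the free and saturated anisotropies. A reproducible KD increase over solvent marks a hit. Total intensity and free-dye wells will help expose optical artefacts. Experience with this approach is narrow, so I will repeat close results before ordering them.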